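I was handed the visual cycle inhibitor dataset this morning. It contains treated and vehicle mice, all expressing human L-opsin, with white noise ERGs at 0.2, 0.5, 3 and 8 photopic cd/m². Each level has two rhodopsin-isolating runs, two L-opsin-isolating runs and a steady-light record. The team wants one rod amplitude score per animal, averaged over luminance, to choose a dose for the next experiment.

Before averaging, I need to know which levels deserve to be called rod responses. At 3 and 8 cd/m², I may find a cone-like waveform with reversed sign, rising near 15 ms and dipping near 40 ms. It can almost match the L-opsin response in size, so an automatic trough search would feed large, false rod amplitudes into my score and could mislead the dose choice.

I'll cross-correlate against pigment excitation, since a single LED could give me the wrong sign, and process the steady records likewise. After checking noise and agreement between runs, I'll compare each rhodopsin trace with the 0.2 cd/m² trace and its negated L-opsin partner. I need signed r, because r² conceals inversion.

Reports from other labs are mixed, so I'll check for reversal in each group. Only levels that remain rod-shaped in both will enter the score, with N1 measured from the first 6 ms of baseline. Reversed traces get their own figure, exactly as recorded, and contribute nothing to the average, not even zeros.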